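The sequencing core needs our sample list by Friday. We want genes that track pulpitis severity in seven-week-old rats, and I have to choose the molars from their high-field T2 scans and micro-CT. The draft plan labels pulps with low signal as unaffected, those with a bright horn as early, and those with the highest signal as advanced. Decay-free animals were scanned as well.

Those labels would corrupt every expression contrast. Healthy horns are ordinarily bright, peak signal doesn't detectably climb with inflammation, and the "unaffected" bin could collect our worst pulps.

I'll draw controls from the decay-free animals. Moderate lesions with horn-only brightness become "inflammation undetermined." Teeth whose brightness extends further across the coronal pulp than in controls become "probably spreading," and those with focal darkness at an exposure become "probably severe." Since these categories lack proper validation, I'll reserve teeth from each for histology, which any claim about early pulpitis will need.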